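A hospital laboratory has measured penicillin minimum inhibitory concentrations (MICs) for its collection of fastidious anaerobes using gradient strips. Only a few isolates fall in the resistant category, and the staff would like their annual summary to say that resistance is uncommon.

**Do the readings justify that statement?**

Not yet. Strips tend to read penicillin MICs too low in these organisms and may miss roughly half the resistance, although evidence for that size is thin.

**Which isolates need another test?**

The apparently susceptible ones do, because missed resistance hides among them. Retest all of them, or a random sample, by reference agar dilution with the same breakpoint. Confirming only resistant isolates cannot uncover misses.

**What can the summary say meanwhile?**

It can give the strip rate, labelled as unconfirmed and probably an underestimate.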